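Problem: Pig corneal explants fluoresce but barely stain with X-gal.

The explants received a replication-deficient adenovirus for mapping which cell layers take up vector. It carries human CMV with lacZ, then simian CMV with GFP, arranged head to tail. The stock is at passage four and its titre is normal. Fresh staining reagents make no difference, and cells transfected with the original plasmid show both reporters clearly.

Suspect that the promoters have recombined and excised lacZ. Sharing only about 61% of their sequence does not protect them, and deleted genomes can dominate by passage three while still making GFP. This behaviour is thinly documented, so confirm it by digesting purified viral DNA next to the plasmid and looking for a disproportionately faint lacZ fragment. If it is depleted, exchange one CMV for an unrelated promoter such as EF1α and verify the new stock. Rescuing the old plasmid again invites the same loss.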